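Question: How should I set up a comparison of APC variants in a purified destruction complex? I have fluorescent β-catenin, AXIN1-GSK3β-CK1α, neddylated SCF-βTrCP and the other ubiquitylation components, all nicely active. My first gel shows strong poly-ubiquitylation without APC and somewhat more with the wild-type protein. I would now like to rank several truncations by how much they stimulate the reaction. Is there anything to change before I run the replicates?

Best answer: Yes, partially inhibit GSK3 in every tube, including the no-APC reference. At full activity, the AXIN1-kinase complex drives so much ubiquitylation alone that variants look alike. If half the substrate converts without APC, stimulation cannot exceed twofold. Slowing phosphorylation suppresses that baseline more than the APC-assisted reaction, so expect a window nearer sixfold.

Start around 5 µM CHIR-99021, added before 5 mM ATP, and stop at 30 minutes. That dose rests on limited evidence, so first try 0 to 20 µM with matched DMSO, with and without wild-type APC, sampling at 15, 30 and 60 minutes.

In the β-catenin channel, calculate f as the signal above the di-ubiquitylated band divided by the lane total. Pick the condition that maximizes f(wild type)/f(no APC) while leaving a measurable baseline and some substrate. Run your panel there in three independent experiments and report [f(variant) − f(no APC)]/[f(wild type) − f(no APC)].

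Because ATP competes with the inhibitor, this dose leaves the reaction running. Use kinase-dead GSK3β for your negative control.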